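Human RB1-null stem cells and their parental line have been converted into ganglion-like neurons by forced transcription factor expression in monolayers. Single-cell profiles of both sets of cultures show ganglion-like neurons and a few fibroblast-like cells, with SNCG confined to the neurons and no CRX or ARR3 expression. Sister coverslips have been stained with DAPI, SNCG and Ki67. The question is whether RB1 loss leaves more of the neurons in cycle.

Start from what produces an SNCG-positive cell. Suppose a coverslip holds N neurons, of which a fraction p are cycling, and C other SNCG-positive cells, of which a fraction q are cycling. The observed Ki67 fraction among SNCG-positive cells is then

f = (Np + Cq) / (N + C).

In RB1-deficient human retinal organoids, C can be large, because proliferating cone precursors express ganglion markers. Recovering p there requires a cone marker read in each counted cell.

These monolayers share that genotype, but their profiles show no cone-lineage population, and only the neurons express SNCG. C is therefore effectively zero, and the expression reduces to f = p. A cone stain would have nothing to exclude, so the existing coverslips are sufficient.

Sample fields systematically while blind to genotype, and assign each SNCG-positive cell body to its nucleus. Divide SNCG+Ki67+ cells by all SNCG+ cells. Compare the genotypes using independent differentiations as replicates. A higher fraction in the knockout can be read as more ganglion-like cells in cycle.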